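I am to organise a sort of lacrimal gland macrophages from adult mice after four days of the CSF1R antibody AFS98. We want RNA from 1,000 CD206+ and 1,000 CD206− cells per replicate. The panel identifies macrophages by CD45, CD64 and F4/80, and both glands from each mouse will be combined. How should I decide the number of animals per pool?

The injected antibody could mask CSF1R staining, but my panel doesn't use that marker. What needs thought is that I have two quotas to fill from a mixture that the treatment may reshape. Established populations can differ in how urgently they need a survival signal, even when they all needed it to form. An average loss would describe mainly the larger one.

If I scaled both lacrimal yields by that average, I could fill one tube and leave the other nearly empty. In the submandibular gland, brief blockade markedly depletes CD11c+CD206− cells, whereas CD206+ cells are relatively spared in some labs and heavily lost in others, for unknown reasons. For the lacrimal gland, that only gives me grounds to suspect unequal depletion. It doesn't tell me that either subset is safe, or which will run out first.

I'll take untreated, age-matched yields for each and provisionally multiply both by 0.05. Then I'll replace that guess with absolute counts from a few treated and isotype mice on our four-day schedule, checking extraction against IBA1 and CD206 staining in sections. With a 1.5-fold margin, my pool will be 1,500 divided by the lower treated yield per mouse, rounded up.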